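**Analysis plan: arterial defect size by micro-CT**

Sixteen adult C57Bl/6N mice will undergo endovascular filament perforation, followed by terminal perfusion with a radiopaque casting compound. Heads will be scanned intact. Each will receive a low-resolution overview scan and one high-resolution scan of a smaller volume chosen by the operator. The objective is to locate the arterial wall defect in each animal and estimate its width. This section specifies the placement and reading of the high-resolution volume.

In C57Bl/6 mice, the filament usually appears to perforate the proximal intracranial internal carotid, probably because the artery bends sharply after entering the skull. A volume centered on the bifurcation could therefore exclude most defects. As sites vary, ours will extend from the carotid canal through the bifurcation into the proximal middle and anterior cerebral arteries. Reading will start at the canal, and defects must have intact vessel on both sides. Because supporting evidence is limited, we will first check exit sites in fresh cadavers, using our strain and leaving our filament in place.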